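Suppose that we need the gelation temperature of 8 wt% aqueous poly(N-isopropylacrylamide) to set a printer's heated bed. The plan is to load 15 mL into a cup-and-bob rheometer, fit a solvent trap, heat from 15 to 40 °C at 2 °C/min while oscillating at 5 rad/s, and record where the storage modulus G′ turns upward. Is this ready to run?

The plan reads a changing temperature from a sensor that need not keep pace with the specimen. Whenever two bodies warm with different delays, the gap between them grows with the heating rate. Here a sensor inside the bob, warmed through the liquid, could trail it. That is a plausible, untested reason why fast ramps can make transitions read low, and it would leave the printer bed too cool. Laboratories report mixed results, so the direction needs checking locally.

Before proceeding, run fresh portions at 0.2, 0.5, 1 and 2 °C/min. Accept only the slow range where the onset stops moving, and check the offset with a thermocouple in the liquid.

Change the endpoint too, because the G′ upturn can mark a pre-gel state, 1–3 °C below gelation and ahead of clouding. Base the bed setting on the temperature at which isothermal sweeps give a frequency-independent loss tangent.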